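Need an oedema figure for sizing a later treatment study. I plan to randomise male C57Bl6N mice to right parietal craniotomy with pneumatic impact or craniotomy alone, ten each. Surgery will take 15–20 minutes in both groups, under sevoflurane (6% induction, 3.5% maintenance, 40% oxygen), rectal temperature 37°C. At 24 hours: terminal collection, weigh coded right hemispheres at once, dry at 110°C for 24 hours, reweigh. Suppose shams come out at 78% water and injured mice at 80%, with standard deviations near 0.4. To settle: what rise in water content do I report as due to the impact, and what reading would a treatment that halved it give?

The effect of the impact is the injured mean minus the sham mean. Could sevoflurane itself loosen the blood-brain barrier and shift water content a day later? Any shift after only 15–20 minutes should be small, and both groups receive the same dose for the same time, so it drops out of the subtraction along with the effect of craniotomy. To distort the difference, it would have to act very differently in injured brain, and even that would carry over to a treatment study using the same anaesthetic. The sham is the right baseline.

The difference is 80 − 78 = 2 percentage points. With standard deviations of 0.4 and ten mice per group, its standard error is about 0.18, giving a 95% confidence interval of roughly 1.6 to 2.4 points.

Expressed per gram of dry tissue, water rises from 3.55 to 4.00 g, or about 13%. Half of that gain gives 3.77 g, which converts back to 79.05%, so simply taking the midpoint works well. The later study should therefore be sized to detect a difference of 1 point, or about 2.5 standard deviations.

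I will report that the impact raises right hemisphere water content by 2 percentage points, from 78% to 80%. A treatment that halved the oedema would give a reading of about 79%.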